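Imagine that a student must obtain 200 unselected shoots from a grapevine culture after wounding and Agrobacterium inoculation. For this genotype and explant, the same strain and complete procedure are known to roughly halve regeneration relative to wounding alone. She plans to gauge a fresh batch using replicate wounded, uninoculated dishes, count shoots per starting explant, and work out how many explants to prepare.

**1. When does discounting an uninoculated pilot give a misleading forecast?**

It misleads when the full treatment raises regeneration. Immature Cam139 camelina embryos that are pricked and given LBA4404/pSB1 make more than twice as many shoots without selection as pricked controls. Reducing the control count then worsens an estimate that is already too low, so wounding and inoculation must be piloted together.

**2. Does that concern apply to this student?**

No. The effect of her exact procedure on her own material is already known, and it is a loss. Most Agrobacterium methods reduce regeneration, and the camelina response gives her no reason to override what is established for this grapevine culture. The customary discount is appropriate.

**3. How many explants should she prepare?**

Let y be the mean number of shoots per starting explant in her uninoculated dishes. Her expected yield after inoculation is 0.5 × y, which describes total shoots and says nothing about how many are transgenic. She should prepare 200 ÷ (0.5 × y) explants, adding a margin for variation between dishes.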